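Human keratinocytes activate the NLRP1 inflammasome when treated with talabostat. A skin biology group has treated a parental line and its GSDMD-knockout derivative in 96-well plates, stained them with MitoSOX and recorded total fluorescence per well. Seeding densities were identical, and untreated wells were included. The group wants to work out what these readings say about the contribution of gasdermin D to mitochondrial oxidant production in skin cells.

Start with what the reader collects. After blank subtraction, fluorescence is approximately F = N × s, where N is the number of retained cells and s is the signal per cell.

Dividing by untreated wells gives a fold change R = f × r, where f is the fraction retained and r is the fold change per cell. Comparing lines therefore gives:

R(parental)/R(knockout) = [f(parental)/f(knockout)] × [r(parental)/r(knockout)].

The group wants the last factor. However, gasdermin D drives pyroptotic rupture, which lowers the first. If parental wells retain half as many cells, a doubled response per cell yields a ratio of one.

To recover the desired factor, retention must be matched without disabling gasdermin D. Glycine suits this purpose because it suppresses rupture while the pores stay active. The procedure follows from that:

1. Plate both lines, untreated and treated, with and without 5 mM glycine. Supply it from one hour before talabostat through staining, washing and reading.
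2. Before staining, measure lactate dehydrogenase (LDH) in the medium. Calculate percent release as 100 × (sample − untreated)/(fully lysed − untreated). Glycine must bring parental release near the knockout value. If it does not, reduce the dose or exposure.
3. Stain with 2 µM MitoSOX for 30 minutes at 37°C, rinse gently and read at 510/580 nm.
4. Compute R using untreated wells of the same line and glycine condition. Test the line-by-glycine interaction by two-way ANOVA across independent experiments.

A parental excess that appears under glycine supports a contribution previously concealed by lysis, although it does not prove direct mitochondrial damage.

The supporting evidence is thin and comes from mouse macrophages, so protection needs validating in keratinocytes. Count cells too, since glycine cannot prevent detachment or apoptosis. Finally, confirm that glycine leaves baselines unchanged, that staining is not nuclear, and that 20 µM MitoTEMPO, given an hour before treatment, lowers the response.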